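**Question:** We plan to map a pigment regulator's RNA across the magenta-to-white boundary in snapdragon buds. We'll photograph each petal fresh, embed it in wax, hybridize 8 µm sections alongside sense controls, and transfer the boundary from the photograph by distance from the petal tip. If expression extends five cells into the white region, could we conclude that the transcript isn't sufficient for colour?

**Best answer:** Most people would ask about background staining, but your sense controls should reveal that. My concern is that you're reconstructing something that may still be directly observable. Processing that kills cells often leaves enough of a signal to measure. Bacteria in ethanol-preserved milk, for example, can inexplicably keep detectable DNA through a digestion meant to destroy exposed DNA.

Here the signal is pigment, and its substitute is a distance on a curved, unshrunken petal. The transfer could create a five-cell overhang, making perfect agreement look like insufficiency.

Snapdragon colour patterns can survive as far as the wax section, and are lost during dewaxing and in situ processing. Confirm this on a trial section, then photograph all sections before dewaxing and again after signal development. Align on veins, mark the two boundaries independently, and estimate error from landmarks not used for alignment. The positional accuracy of retained pigment is unmeasured, so compare it with fresh tissue too. If the overhang exceeds your error in several flowers, repeat the paired imaging on older buds, in case colour simply arrives later.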